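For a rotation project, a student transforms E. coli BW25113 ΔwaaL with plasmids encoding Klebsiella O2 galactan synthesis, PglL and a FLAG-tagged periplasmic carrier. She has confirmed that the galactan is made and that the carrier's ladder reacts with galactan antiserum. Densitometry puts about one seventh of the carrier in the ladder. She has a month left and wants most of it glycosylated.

**1. Why might the usual induction screen disappoint?**

It leaves K-12's residual O-antigen genes in place. These can suppress glycosylation although no native O-antigen is made.

**2. What should she try first?**

Because measured conversion is low, she should delete wbbH through wbbL, retaining wecA. With this glycan and enzyme, most of the carrier may then become modified.

**3. How will she know it helped?**

The benefit is not established for every system. She should induce both hosts identically and compare ladder/(ladder + unmodified band) on unsaturated blots, along with purified sugar per litre.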